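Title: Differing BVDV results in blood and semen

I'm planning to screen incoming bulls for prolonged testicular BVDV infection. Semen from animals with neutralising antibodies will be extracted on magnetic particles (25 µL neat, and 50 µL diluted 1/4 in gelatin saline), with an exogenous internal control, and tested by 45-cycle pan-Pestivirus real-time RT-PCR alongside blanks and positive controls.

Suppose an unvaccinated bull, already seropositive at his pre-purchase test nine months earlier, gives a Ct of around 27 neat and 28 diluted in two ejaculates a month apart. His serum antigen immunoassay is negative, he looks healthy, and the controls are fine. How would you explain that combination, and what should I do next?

Let's start with the two compartments. Antibody clears virus from blood, but the blood-testis barrier can shelter infection in the seminiferous tubules, so we can have a healthy, antigen-negative bull with positive semen. Our diluted extraction contains 12.5 µL of semen against 25 µL neat, so we expect the one-cycle gap, with little sign of inhibition.

Could we be detecting leftover RNA from a short-lived infection? That can linger for weeks to a few months, but we would expect weak, fading signals. He seroconverted at least nine months ago, and Ct 27 is substantial and steady a month apart, so this is unlikely.

Could he instead be persistently infected from fetal life, with antibodies to a different strain masking serum antigen? That is uncommon, and such bulls usually shed more heavily, but blood RT-PCR and an ear notch will settle it.

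We should therefore read this as prolonged testicular infection. We isolate him, withhold his semen, including stored batches, and run those two tests, expecting negatives. We also request virus isolation and sequencing from semen to assess infectivity and identify the pestivirus, although negative culture would not clear him. If he is kept, we retest every month or two and keep him out of breeding while positive.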